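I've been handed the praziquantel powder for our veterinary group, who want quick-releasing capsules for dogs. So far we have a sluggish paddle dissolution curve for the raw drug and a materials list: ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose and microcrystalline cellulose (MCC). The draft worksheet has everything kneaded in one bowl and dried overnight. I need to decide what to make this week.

My first decision is when the MCC goes in. Drying it with dissolved drug could help or hinder, and in a bad case I could lose about half my early release. Good solubility and weak drug diffraction peaks wouldn't warn me, and more surfactant might not rescue it.

So I'll dissolve one part drug and 0.5 parts surfactant in a little ethanol, then knead that into just the croscarmellose, 2.5 parts. After a day at 40 °C, I'll collect the 0.3–0.85 mm granules. Only then will I add MCC, enough to bring bulk density within about 20% of tapped density.

I'm borrowing this order from ezetimibe, and it doesn't win in every lab. That means I also need a plain dry blend and the one-bowl version, the latter matched in composition and sieve cut. Three vessels of each, compared at ten minutes, should show which route suits praziquantel. I'll tune the surfactant afterwards. I won't promise the vets that exposure in dogs will rise as much as dissolution does.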